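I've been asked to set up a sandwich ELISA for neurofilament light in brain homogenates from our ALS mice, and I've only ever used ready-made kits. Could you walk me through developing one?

Start with a validated matched antibody pair that recognises mouse NfL, ideally with the detector already biotinylated, plus purified NfL as a standard. Then develop the assay on spare tissue.

1. Homogenise in 10 volumes of cold buffer with protease inhibitors, spin, and measure protein by BCA. Assembled neurofilaments largely pellet in mild buffers, so use TBS for soluble NfL, or 8 M urea for something closer to total. Dilute urea below about 0.1 M for the assay.
2. Coat high-binding plates overnight at 4°C with 100 µl per well of capture antibody in PBS or pH 9.6 carbonate.
3. Wash three times with PBS containing 0.05% Tween 20, then block for an hour with 300 µl of 1 to 2% BSA. Wash between subsequent incubations.
4. Add 100 µl of samples, blanks and standards in duplicate for two hours at room temperature. Try twofold standards down from 10 ng/ml and tenfold sample dilutions from 1:100 to 1:100,000, since brain is rich in NfL.
5. Add detector for an hour, then streptavidin-HRP at the supplier's dilution for 30 minutes.
6. Wash five times, develop with TMB for 10 to 20 minutes, stop with acid and read at 450 nm. Fit a four-parameter logistic curve and report NfL per mg of protein.

On your first plates, titrate capture at 1, 2 and 4 µg/ml against detector at 0.1, 0.25 and 0.5 µg/ml. Choose the best signal relative to background, aiming for blanks below 0.1 and a top standard near 2.

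Before using study samples, check that serial dilutions agree within 20%, spike recovery is 80 to 120%, and duplicate CVs are below 15%. Poor recovery usually improves with further dilution. Run an aliquot of pooled homogenate on every plate, and spread genotypes across plates.

If the aim is to track neurodegeneration, plasma NfL by Simoa is usually more informative. For a one-off tissue study, a kit will probably cost less.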